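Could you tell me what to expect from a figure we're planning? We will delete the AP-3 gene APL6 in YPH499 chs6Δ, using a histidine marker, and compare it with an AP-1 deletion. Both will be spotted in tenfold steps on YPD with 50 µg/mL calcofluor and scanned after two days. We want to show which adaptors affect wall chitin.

Your two strains will face one test strength, although their effects needn't be equally large. When a readout switches on only past a certain level, a difference of degree looks like a difference of kind. Neuroscientists see this when a dilution of activating vector labels hippocampal neurons but leaves infected Purkinje cells dark, probably because those need more to get started.

Expect your AP-1 mutant to be inhibited and your AP-3 mutant to look as resistant as chs6Δ. AP-3 loss does restore some chitin, so the figure would wrongly exclude it.

Please don't respond by raising the dye on YPD. At 100 µg/mL, even an AP-2 mutant with no extra chitin can be sensitive. Use 50 µg/mL in synthetic complete agar, with 70 mM potassium phosphate at pH 7.0 to keep it soluble. There you should see partial AP-3 sensitivity, perhaps because the medium raises chitin production. The evidence is limited, so show dye-free plates and direct chitin measurements alongside.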